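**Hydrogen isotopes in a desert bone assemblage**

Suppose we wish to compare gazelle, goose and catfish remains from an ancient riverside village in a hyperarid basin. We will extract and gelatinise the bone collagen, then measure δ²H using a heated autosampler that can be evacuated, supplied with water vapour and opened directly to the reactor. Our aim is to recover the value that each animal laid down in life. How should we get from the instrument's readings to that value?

Some collagen hydrogen exchanges with surrounding water, and its contribution must be subtracted. It is tempting to take its share from the widely published range of 17–25%. However, after online, evacuated equilibration at 60°C for two hours, gelatinised mammal, bird and fish collagen from hyperarid burials shows about 6%, with a spread of roughly 5–10%. Results differ between laboratories, so we must confirm the share on our own system.

The choice has large consequences. Ignoring fractionation, gazelle collagen at +30‰ would read +13.2‰ after 6% exchange with −250‰ water. A correction based on 20% would turn that into +79‰, nearly 50‰ too high. We therefore measure the fraction for every bone.

1. Prepare two aliquots of 0.3–0.4 mg and place them in separate batches, each with open keratin and caffeine standards and sealed reference waters.
2. Purge the loaded carousel for at least 20 minutes at 200 mL/min, and evacuate.
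3. Expose one batch to −250‰ water and the other to +830‰ water, each for two hours at 60°C.
4. Draw off the residual vapour and analyse with no intervening exposure to air.
5. Find f = (δheavy aliquot − δlight aliquot) / (1080α), where 1080 is the difference between the waters and α is the stated fractionation factor between exchangeable hydrogen and water.
6. Find δexchangeable = α(δwater + 1000) − 1000 and then δnon-exchangeable = (δtotal − f × δexchangeable) / (1 − f), matching each aliquot to its water.
7. Test two or three collagens in replicate under both these conditions and longer or hotter ones, holding final drying constant. Agreement within error in f and corrected δ²H justifies the short protocol. If f increases, the first remedy to try is longer equilibration of samples and standards, until f reaches a plateau.

The older, mostly offline figures may include re-adsorbed moisture, or gentle equilibration may miss some sites, but neither explanation is proven. In either case, we keep a run with good standards even when it gives 6%, and correct each bone with the fraction measured for it.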